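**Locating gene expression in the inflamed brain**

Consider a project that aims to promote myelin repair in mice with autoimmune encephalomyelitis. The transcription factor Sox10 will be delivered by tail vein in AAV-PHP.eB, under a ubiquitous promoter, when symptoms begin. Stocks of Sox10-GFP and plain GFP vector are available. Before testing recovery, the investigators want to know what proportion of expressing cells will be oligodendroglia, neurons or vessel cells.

Most investigators would begin by mapping plain GFP. However, capsid and promoter alone do not fix the pattern. PHP.eB enters through endothelium, which disease and cargo can both alter, so a reporter may fill vessels that the therapy leaves almost unlabeled. Map Sox10-GFP itself in symptomatic mice, using the treatment dose, route and timing, beside diseased and healthy reporter controls. Count cells co-stained for cargo and identity markers near days 3 and 7 and at the endpoint. Few cargoes have been examined this way, so let that comparison establish what Sox10 does.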